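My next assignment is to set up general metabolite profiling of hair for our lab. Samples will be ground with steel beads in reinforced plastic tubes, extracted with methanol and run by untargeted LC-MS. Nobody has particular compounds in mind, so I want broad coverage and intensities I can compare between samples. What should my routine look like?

Hair powder extracted in its milling tube picks up extra contamination, possibly from bead-scratched plastic. That works against broad coverage, because my blank filter could reject real metabolites hidden under the background. So I'll accept losing some powder. I'll tip it dry into a clean, tared tube, leave the beads and clinging residue behind, and take its weight before I reach for the methanol. My blanks will be milled and mock-transferred too. Since recovery will vary from tube to tube, I'll report every retained feature as intensity per milligram of transferred powder.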